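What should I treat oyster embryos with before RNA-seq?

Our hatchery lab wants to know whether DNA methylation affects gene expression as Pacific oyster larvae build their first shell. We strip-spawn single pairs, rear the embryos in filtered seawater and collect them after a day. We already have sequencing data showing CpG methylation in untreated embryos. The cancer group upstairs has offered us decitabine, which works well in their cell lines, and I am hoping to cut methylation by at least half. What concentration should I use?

Choose the compound before you choose the concentration, because potency in mammalian cells is a poor guide here. Cytidine analogs transfer unreliably even between related invertebrates. In embryos of the annelid Owenia, decitabine stops cleavage, 5-azacytidine ruins development without detectable demethylation, and zebularine takes off only a few percent. All three poison Nematostella embryos, which nevertheless tolerate losing most of their methylation to the non-nucleoside inhibitor GSK-3484862. Nobody knows why results vary so much, so test your oysters directly.

1. Split each fertilization among several inhibitors and matched solvent controls. Include GSK-3484862 at around 5 µM and zebularine at 10, 25, 50 and 100 µM. Your decitabine can be another candidate.
2. Record first cleavage, gastrulation, survival, size, gut, ciliation and shell. Keep arrested or disorganized embryos in a separate tally from small but properly patterned larvae.
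3. Run shallow enzymatic methyl sequencing, with conversion controls, on at least three independent crosses. Divide methylated CpG calls by all CpG calls and subtract each treated value from its paired control. Report that loss both in percentage points and as a fraction of the control. This step matters most, since deformity does not demonstrate demethylation.
4. Take the lowest dose that gives a repeatable loss while sparing gastrulation and the body plan. Drop the requirement to halve methylation, which could push you to a lethal treatment.
5. For 80% power, plan roughly 8(s/d)² + 2 crosses, where d is the pilot's mean loss and s is the standard deviation of the paired differences.
6. Verify the global loss again in the main experiment. Analogs cause scattered loss, so a working treatment may give no significant differentially methylated regions.
7. Check that responding loci were methylated in controls, and suspect indirect or off-target effects where they were not. Count transposon transcripts too, separating intergenic copies from those inside genes.

Even a drug that demethylates can be toxic, so a causal claim needs independent support, such as genetic disruption of DNMT1.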